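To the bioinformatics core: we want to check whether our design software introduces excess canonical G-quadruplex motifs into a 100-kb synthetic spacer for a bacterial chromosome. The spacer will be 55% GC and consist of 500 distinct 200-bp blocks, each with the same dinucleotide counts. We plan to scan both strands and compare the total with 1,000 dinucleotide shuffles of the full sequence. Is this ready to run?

People often overlook motifs on the complementary strand, but you have covered both. We also checked whether your controls lose some background property along with the pattern being tested. If that property independently lifts a score, the original looks special for the wrong reason.

In natural genomes, especially those low in GC, kilobase-scale G-rich patches do this. They yield many motifs by accident, and a full-length shuffle flattens them and sets the expectation too low. That requires composition to vary from region to region. Your blocks all share one composition, so there are no such patches to flatten.

The plan is ready. We will make the 1,000 full-length shuffles and scan them with the same settings as the spacer. You will receive the observed count, the shuffled mean and a p-value based on how many shuffles equal or exceed your count.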